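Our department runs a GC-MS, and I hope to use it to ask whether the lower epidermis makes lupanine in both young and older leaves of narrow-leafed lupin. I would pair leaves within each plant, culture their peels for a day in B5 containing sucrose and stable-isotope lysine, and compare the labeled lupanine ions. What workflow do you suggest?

An incubated peel reveals only the product it retains, and this lupin's lower epidermis retains almost no alkaloid after six hours in B5 feeding medium. That is documented for a single bitter cultivar, but anticipate that either age class could appear falsely inactive.

Give both classes 5 mM labeled lysine in water via the petiole while the leaves are whole. Peel at successive times through one day, freezing peel and remainder promptly for GC-MS. Although not proven superior, this order does trace lupanine. Adopt it, and corroborate each source with pathway gene expression and mass spectrometry imaging.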